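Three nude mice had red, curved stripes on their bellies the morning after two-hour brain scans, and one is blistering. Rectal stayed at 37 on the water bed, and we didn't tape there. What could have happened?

These are most likely contact burns from the bed's water tubing or channels. The bed replaces heat lost from the whole body through one small patch, so bare, compressed skin over the pipes can reach the mid 40s °C while rectal stays at 37. Burns often appear hours later. Have your vet see all three today for pain relief and wound care, and pause scanning until you've checked the following.

- The bed may be too hot, especially if the bath was turned up to hold core temperature. Keep the contact surface at about 37 to 38 °C, add a thin, even pad, and cap the bath temperature.
- A looped ECG or probe lead under the belly could have caused RF burns. Run leads straight along the bore, uncrossed and padded away from skin.
- Less likely, disinfectant pooled in the bed's grooves irritated the skin. Rinse and dry it after cleaning.

The quickest test is to photograph the stripes with a ruler and compare them with the tubing and cable layout. Then run the bed at that session's highest setting for 30 minutes, measuring directly over the pipes, especially the inlet, under a small saline bag. If it stays below 38 °C, run your sequences on a phantom with a fiber-optic probe beside the leads.

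The cooler bed probably won't hold core temperature alone, so cover the mouse or, better, warm the surrounding air to about 36 °C. When you resume, measure between belly and pipes with a probe calibrated in the magnet. Check bellies after each scan and again the next morning.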